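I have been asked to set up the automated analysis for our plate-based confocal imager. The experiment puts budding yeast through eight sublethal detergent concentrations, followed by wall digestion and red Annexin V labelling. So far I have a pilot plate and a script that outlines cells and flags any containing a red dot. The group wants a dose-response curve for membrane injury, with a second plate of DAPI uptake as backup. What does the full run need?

Yeast bud scars expose phosphatidylserine even when nothing has hurt the cell. My script will therefore flag healthy mothers, and if dose alters their frequency, no single baseline can be subtracted.

I need Calcofluor white in another channel and stacks spanning each cell. Masking all bright chitin would delete wounds too, since they accumulate it. I will mask only rings and preserve red dots over solid chitin spots. Each well's response becomes cells with a remaining dot divided by cells scored, times 100. Lysed and solidly red cells get their own category.

The evidence behind this is slim, so I will inspect images by eye, looking for dots mainly on rings at zero dose and additional dots on spots after exposure.

The backup plate could look almost flat because calcium-driven repair seems to outrun dye entry. I will run every dose, including zero, with and without 20 mM EGTA, using undigested cells and 15 minutes of DAPI. Strong uptake needing both detergent and chelator would indicate resealing wounds, though it would not give their normal frequency.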